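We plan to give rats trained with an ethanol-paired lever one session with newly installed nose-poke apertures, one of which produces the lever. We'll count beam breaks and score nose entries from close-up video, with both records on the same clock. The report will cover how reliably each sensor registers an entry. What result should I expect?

Drift between the records would be the usual concern, but the shared clock removes it. Your design does resemble one that can mislead, because an animal's first session on new equipment may not reveal what it will learn to prefer. With ethanol cues, reinforcement can emerge only on some later days, and only in rats that engage the lever in training. Exploration is an unproven cause, and brief habituation is no guarantee against the delay. Laboratories differ, with food cues commonly working immediately, so anyone measuring reinforcement should check over about four daily tests.

For that delay to mislead you, however, your conclusion would have to depend on which aperture the rats favor. You are comparing two records of the same entry, and a sensor should register it whatever the rat's motive.

Expect close agreement if the beams are properly aligned, whether or not the active aperture attracts more pokes. Run the single session, match the events by timestamp, and report missed and spurious detections for each sensor.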